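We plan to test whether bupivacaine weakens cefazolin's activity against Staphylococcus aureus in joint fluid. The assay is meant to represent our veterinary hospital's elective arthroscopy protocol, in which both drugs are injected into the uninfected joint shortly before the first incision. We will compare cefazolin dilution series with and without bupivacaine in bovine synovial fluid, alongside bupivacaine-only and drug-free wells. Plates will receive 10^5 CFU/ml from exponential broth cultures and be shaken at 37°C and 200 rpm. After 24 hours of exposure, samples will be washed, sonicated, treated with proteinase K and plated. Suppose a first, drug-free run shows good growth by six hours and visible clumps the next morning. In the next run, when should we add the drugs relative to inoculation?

In your hospital's protocol, both drugs enter an uninfected joint before the first incision. Any staphylococci introduced during surgery would therefore arrive in fluid that already contains cefazolin and bupivacaine. That is the order of events the assay needs to reproduce.

The pilot might tempt you to wait six hours for good growth, since cefazolin acts on bacteria that are building cell wall. Your inoculum is already exponential, though, and the pilot shows that the fluid supports growth. Any brief lag after transfer should matter little over 24 hours. Waiting would mainly raise the bacterial load beyond the one you chose.

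The clumps deserve more thought, because S. aureus binds proteins in synovial fluid and forms aggregates that can tolerate antibiotics. Letting them develop overnight would make sense for modeling treatment of an established infection. Here it could make cefazolin look weak in both arms and hide an effect of bupivacaine. Microscopic aggregation may begin long before anything is visible, so even a short head start could change the question, although labs report mixed results on how quickly aggregates grow and how much their size affects drug activity. If clumps form despite the drugs being present, that is a fair part of your model.

Clumping could also lower colony counts by making many cells plate as one, but your sonication and proteinase K steps address that, while washing limits drug carryover. Bupivacaine may inhibit growth by itself, and your bupivacaine-only wells will reveal this. Constant exposure does omit clearance and surgical lavage, which limits how far you can extrapolate to patients, but delayed dosing would not correct it.

Add both drugs to the synovial fluid first, mix and bring the plates to 37°C, then inoculate within a few minutes and count the 24 hours from inoculation. As the one precaution, keep the inoculum in broth or buffer until that moment, without making an intermediate dilution in drug-free synovial fluid where it could start to aggregate. I am very confident that this timing fits your prophylactic protocol, while whether bupivacaine weakens cefazolin remains for the experiment to show.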